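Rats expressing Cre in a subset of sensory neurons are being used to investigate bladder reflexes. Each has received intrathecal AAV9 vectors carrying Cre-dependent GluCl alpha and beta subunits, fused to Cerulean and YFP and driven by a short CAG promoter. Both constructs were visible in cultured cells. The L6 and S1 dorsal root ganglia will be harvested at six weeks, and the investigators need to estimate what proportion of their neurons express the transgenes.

Start with what makes a cell countable. Its brightness is background plus a signal proportional to the amount of target. With an antibody, that target is a tag on a membrane channel, which plausibly accumulates less than free GFP. If the signal is comparable to background variation, positive and negative cells overlap. Counts then shift with the cutoff and probably run low, however visible the construct was in culture.

Moving the cutoff cannot remove overlap, so choose a target independent of protein abundance: the tag's mRNA, detected by amplified in situ hybridisation.

1. Before harvest, obtain an RNAscope kit, control probes and an eGFP probe, confirming that it matches any recoded tags.
2. Cut fixed cryosections under RNase-free conditions.
3. Apply hydrogen peroxide and protease, then hybridise at 40°C for two hours. Treat matching sections identically with the negative-control probe, and verify RNA quality with a rat positive-control probe.
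4. Amplify, develop with Fast Red or a tyramide fluorophore, and add a neuronal costain.
5. Outline neurons and measure their intensities at unchanging settings. Negative-probe sections supply the background mean μ and standard deviation σ, giving the cutoff T = μ + 2σ.
6. Score roughly 300 or more neurons per rat, and compute p = neurons above T / neurons scored.

Transcripts can also arise without Cre, so repeat the measurement in Cre-negative rats given identical vectors. Uninjected rats have no vector and cannot reveal this leak. Check that positives fit the intended population by size or Cre-reporter overlap, and probe the spinal cord for spread.

Because the probe recognises both tags, p describes neurons with mRNA for either subunit, without proving that working channels assemble.

The evidence against immunostaining is thin and qualitative, and any undercount is of unknown size. Antibodies are acceptable if injected rat tissue shows clearly separate positives that agree with hybridisation on adjacent sections.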